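Dear colleague,

A mouse pup that fails to approach its anesthetized mother is easily judged unattached. Yet on spotless bedding it may simply freeze, probably because nothing smells of home. Similarly, an antifungal can seem useless against Cryptococcus in air, yet inhibit it at the carbon dioxide level of tissue. Each tidy test omits something that the response depends on.

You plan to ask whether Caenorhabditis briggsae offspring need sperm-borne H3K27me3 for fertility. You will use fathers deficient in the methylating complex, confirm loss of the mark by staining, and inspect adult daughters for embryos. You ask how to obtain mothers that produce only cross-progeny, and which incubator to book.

Those choices also set the conditions under which a need can appear. Your mothers and incubator correspond to the bedding and atmosphere, and I suspect that the handiest pair could hide a real contribution from the mark.

In C. elegans, this sterility reportedly needs mes-3/+ mothers feminized by fem-2(ts), so the feminizing mutation helps sensitize the test. The evidence for that requirement is thin, the mechanism unknown, and transfer to your species uncertain. Because fem-2 mutants of C. briggsae still self-fertilize, feminize with a mutation such as she-1, confirm that selfing is absent, and pilot mothers with and without one defective copy of a gene for the methylating complex, each with marked-sperm controls. Also run the C. elegans cross, raising mothers at 24 °C and offspring at 15 °C. There, even heterozygous offspring are mostly sterile. If yours are fertile, vary maternal genotype and rearing temperature separately before crediting rescue by their own functional gene.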